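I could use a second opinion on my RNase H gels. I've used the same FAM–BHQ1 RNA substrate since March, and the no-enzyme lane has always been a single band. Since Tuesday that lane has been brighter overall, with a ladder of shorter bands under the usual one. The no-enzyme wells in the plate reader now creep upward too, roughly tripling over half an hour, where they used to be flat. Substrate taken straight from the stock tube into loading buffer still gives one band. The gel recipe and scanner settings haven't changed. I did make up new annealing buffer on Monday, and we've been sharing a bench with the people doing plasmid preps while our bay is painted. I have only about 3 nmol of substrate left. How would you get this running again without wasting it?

Your best bet is RNase contamination of Monday's annealing buffer, probably RNase A from the plasmid preps. The ladder and rising fluorescence both indicate cleavage, while the single band from the stock says your remaining substrate is fine.

Move to a separate bench, clean it and your pipettes with an RNase decontaminant, and use fresh gloves, filter tips and unopened tubes. Remake the annealing and reaction buffers from certified RNase-free stocks, avoiding the shared pH probe. Autoclaving won't reliably remove RNase A. Only then open the substrate, aliquot it and freeze it at −80 °C.

Test in the plate reader using 20 µL at 50 nM, or 1 pmol per well in a 384-well plate. Compare an entirely fresh mix with wells that each substitute one old component: annealing buffer, water, reaction buffer or DNA strand. Read for 30 minutes at your usual temperature. Duplicates cost just 10 pmol, and any well that climbs identifies a contaminated reagent. Discard it, along with duplex annealed since Monday.

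If everything climbs, borrow clean pipettes and open new plates. Murine RNase inhibitor at 1 U/µL with 1 mM DTT is useful insurance, since it blocks RNase A but spares RNase H. Resume once the control is flat and gives one band.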